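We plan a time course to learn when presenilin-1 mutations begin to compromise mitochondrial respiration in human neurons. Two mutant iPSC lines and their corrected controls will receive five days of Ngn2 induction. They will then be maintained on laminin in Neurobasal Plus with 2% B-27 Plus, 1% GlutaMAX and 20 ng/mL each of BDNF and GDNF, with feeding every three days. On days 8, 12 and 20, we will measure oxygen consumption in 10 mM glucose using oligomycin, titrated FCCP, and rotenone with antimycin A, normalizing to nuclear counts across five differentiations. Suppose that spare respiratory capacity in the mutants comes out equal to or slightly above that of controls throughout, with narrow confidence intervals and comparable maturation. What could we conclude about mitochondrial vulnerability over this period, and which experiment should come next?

Could a real respiratory deficit simply have been missed? Narrow intervals across five differentiations argue against noise, corrected controls address genetic background, and comparable maturation makes a developmental mismatch unlikely. Titrated FCCP and nuclear counts deal with inadequate uncoupling and unequal cell numbers.

Could glucose be hiding it by allowing glycolysis? That could protect ATP levels and survival, but FCCP drives respiration independently of ATP demand, so a substantial capacity defect should still show. Could spare capacity look normal because basal respiration fell? It could, but the existing basal and maximal rates will settle that.

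Are the neurons just too young? Possibly, since day 20 is early for an adult-onset disease. However, extending the course assumes that these culture conditions would let a defect emerge.

Would they? Nothing stated establishes that. B-27 Plus supplies antioxidant protection, while BDNF and GDNF promote survival and can support mitochondrial function. All are replenished throughout. If mutant presenilin-1 harms mitochondria through oxidative or calcium stress, this support might suppress the damage, though labs report mixed results on whether antioxidants hide a loss of spare capacity. Giving both genotypes the same medium doesn't remove that risk, because the mutants may depend on it more. Their slightly higher capacity could reflect compensation, though it doesn't demonstrate it.

What can I conclude, then? I am confident that spare capacity is preserved in these lines through day 20 in this supportive medium. I cannot conclude that their mitochondria lack vulnerability, or that it begins later.

Which experiment would I run next? I would split each differentiation after induction between the present medium and a reduced-support version, with antioxidant-free supplement and no BDNF or GDNF, then repeat the same time points. I would verify that corrected neurons retain viability and maturation, and test whether reduced support costs the mutants more capacity. I put the odds of exposing a deficit at about even, enough to test before committing to longer cultures.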